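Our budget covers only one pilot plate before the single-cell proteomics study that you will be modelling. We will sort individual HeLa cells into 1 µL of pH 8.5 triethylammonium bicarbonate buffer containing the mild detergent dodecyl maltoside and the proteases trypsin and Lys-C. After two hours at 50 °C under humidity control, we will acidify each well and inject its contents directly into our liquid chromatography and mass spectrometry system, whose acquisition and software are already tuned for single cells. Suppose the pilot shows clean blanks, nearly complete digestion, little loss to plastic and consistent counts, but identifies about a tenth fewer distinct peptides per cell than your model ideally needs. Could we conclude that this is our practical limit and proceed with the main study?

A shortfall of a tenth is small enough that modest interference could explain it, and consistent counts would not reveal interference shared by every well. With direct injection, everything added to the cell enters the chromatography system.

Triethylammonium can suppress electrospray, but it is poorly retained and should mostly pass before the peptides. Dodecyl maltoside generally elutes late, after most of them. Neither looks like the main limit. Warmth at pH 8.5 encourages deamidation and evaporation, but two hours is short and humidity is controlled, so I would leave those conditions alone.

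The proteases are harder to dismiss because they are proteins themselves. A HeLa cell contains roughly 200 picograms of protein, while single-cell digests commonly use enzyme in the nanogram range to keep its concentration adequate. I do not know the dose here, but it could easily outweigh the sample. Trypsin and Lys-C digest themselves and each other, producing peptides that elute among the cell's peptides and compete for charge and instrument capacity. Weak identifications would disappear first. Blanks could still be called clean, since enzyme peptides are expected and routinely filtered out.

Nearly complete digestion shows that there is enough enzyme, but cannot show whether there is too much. Still, cutting the dose could sacrifice good digestion for an unknown return. Is anything missing from the mixture instead? It contains no reductant. Existing disulfides will stay linked, and free cysteines can oxidise during two warm hours at pH 8.5. An ordinary search would miss those peptides in every well alike. With cysteine at about two percent of residues, roughly a fifth of twelve-residue peptides contain one, so recovering half would cover the shortfall.

DTT in the mix would keep those thiols reduced. The acid already added before injection would then protonate them and slow reoxidation, making alkylation and clean-up unnecessary.

I would not accept this as the limit. I would split the pilot plate between the present recipe and the same mix with fresh 1 mM DTT as a starting dose, keeping both proteases. Acidify promptly to about pH 2 and search with cysteine unmodified. I think a gain is likely, but results vary between laboratories, so let the total and cysteine peptide counts decide which recipe enters the main study.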